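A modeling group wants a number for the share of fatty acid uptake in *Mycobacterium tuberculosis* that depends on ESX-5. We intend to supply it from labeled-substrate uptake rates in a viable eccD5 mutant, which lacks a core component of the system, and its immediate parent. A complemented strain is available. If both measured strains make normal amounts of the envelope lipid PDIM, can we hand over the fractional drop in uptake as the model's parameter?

Let P, M and C be the uptake rates of the parent, mutant and complemented strain. The proposed parameter is (P − M)/P, and its numerator splits as follows:

P − M = (C − M) + (P − C).

The first term is what restoring the gene reverses. The second remains with the gene restored, so it cannot be credited to ESX-5. Using the whole drop assumes that this remainder is zero.

Normal PDIM does not justify that assumption. Recovering mutants in essential genes favors suppressors, and viable ESX-5 core mutants can make PDIM while remaining hypersensitive to ampicillin plus clavulanic acid after complementation. This rests on thin evidence from CDC1551 transposon mutants, so establish whether it applies to yours.

1. Confirm restored PE_PGRS secretion in the complemented strain. Otherwise the remainder could reflect failed repair.
2. Bring all three cultures to an OD600 of 1.0. Place 5 µl spots of neat culture and of 10-fold and 100-fold dilutions on 7H10, with and without ampicillin and clavulanic acid at 30 µg/ml each. Ampicillin alone could miss a leak because of the native beta-lactamase.
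3. Incubate in triplicate, requiring drug tolerance in the parent and sensitivity in a known leaky control.
4. If none of the three is hypersensitive, confirm gene inactivation. If the mutant alone is, assign that to the mutation. If hypersensitivity survives complementation, regard the background as defective.
5. Measure P, M and C together.

Do not model a background defect as extra diffusion on the strength of the plates, since altered beta-lactamase activity or peptidoglycan could also explain them. Ethidium bromide uptake above the parent's would support a leak, and normal uptake would leave the cause open. The *M. marinum* recipe of 20 µM for 60 minutes at room temperature, followed by flow cytometry, is a starting point.

If the complemented strain matches the parent in drug tolerance and uptake, supply (C − M)/C. If it stays hypersensitive, mark that value as specific to a defective background, and sequence or rebuild the mutant before fixing the parameter.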